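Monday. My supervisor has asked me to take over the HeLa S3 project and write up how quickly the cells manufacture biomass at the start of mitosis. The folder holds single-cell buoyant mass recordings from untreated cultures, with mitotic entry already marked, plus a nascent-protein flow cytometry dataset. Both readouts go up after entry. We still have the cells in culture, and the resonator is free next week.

I can't take that agreement as proof. These cells swell at entry, and incoming solutes could steepen the trace whatever the ribosomes are doing. I need recordings without the swelling.

I'll book vehicle and EIPA runs, trying 10 µM two hours ahead of mitosis and keeping it present. Volume should stop jumping while G2 growth holds. Then I'll compare early-mitotic slopes, per unit mass and relative to G2. I also need O-propargyl-puromycin labelling to show that EIPA spares translation. Only then can I attribute a vanished excess to swelling and use the inhibited rate for biosynthesis.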